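Benchtop NMR is used to estimate how much of each crystal form a fat contains. With only one decay curve permitted per form, it can assign a sizeable share to a form that is absent, probably because that curve mops up signal that the others cannot match.

Isotope assays of ammonia oxidation in lakes have a related weakness. The calculation freezes the labelled proportion of ammonium, while microbes keep diluting it, so the rate reads low even with excellent replicates. Either way, a convenient simplification ends up inside the reported number.

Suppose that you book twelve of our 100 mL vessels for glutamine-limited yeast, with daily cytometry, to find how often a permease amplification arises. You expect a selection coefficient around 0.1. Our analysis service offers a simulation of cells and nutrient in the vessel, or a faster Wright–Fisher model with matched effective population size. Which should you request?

The faster option gains its speed by simplifying growth, dropping generation overlap, nutrient dependence and start-up. As with the single decay curve or frozen label, the fit cannot undo that choice, and the formation rate collects the timing error. Unlike the lake rate, it errs upward. At your selection strength, expect three to five times the true value, with a credible region that misses it. The curves will still fit, and the selection coefficient will be right.

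Request the vessel simulation. Send us your inoculum density, feed concentration, dilution rate, growth parameters and the time when you began counting generations, and we will fit each vessel separately. If you need Wright–Fisher for throughput, ask us first to run it on simulated chemostat trajectories with known parameters near yours, and to divide your rates by the resulting ratio of estimate to truth.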